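A setting that suits one kind of data can misrepresent another. In treadmill studies, stability is estimated from the initial rise of a curve describing how similar strides separate. That rise ends sooner for vertical force than for sideways pressure position, so a window fitted to one mismeasures the other. Equal treatment need not give equally good measurements.

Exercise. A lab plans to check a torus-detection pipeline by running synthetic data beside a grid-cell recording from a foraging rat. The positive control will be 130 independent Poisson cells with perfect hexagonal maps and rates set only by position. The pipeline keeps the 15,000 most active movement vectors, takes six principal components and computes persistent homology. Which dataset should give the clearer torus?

Solution. The control and the sample are generated differently but share a fixed selection step, so one may be measured far from its best. That step corresponds to the gait window, although the analogy cannot say who loses.

Expect the recording to win. Its torus is clearest at high activity, whereas the Poisson torus suffers there, probably because the selection gathers chance spikes. The lab could wrongly declare a working pipeline broken.

Switching to random points is not a neutral fix, because that favours the simulation and largely erases the recorded torus. Run both datasets with the 15,000 most active vectors and with 15,000 random ones as the main check. Add a control whose rates share an oscillation at the recording's frequencies, typically near 4 and 8 Hz. It should follow the recording across both rules.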